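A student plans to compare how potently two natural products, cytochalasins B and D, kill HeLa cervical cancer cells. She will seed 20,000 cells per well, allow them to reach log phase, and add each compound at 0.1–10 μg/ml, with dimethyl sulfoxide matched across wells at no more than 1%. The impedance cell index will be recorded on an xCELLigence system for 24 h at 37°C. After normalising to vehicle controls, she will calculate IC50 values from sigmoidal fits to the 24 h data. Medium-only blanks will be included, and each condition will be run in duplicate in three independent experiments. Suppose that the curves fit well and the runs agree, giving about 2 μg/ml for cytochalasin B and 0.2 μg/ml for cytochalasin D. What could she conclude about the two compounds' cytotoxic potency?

Let's start with what the electrodes sense. Cells obstruct current by lying flat against the surface, so the cell index depends on their number, their spread area and how tightly they attach. We can read it as survival only if the surviving cells keep roughly the same shape and adhesion.

Now we add cytochalasins, which cap actin filament barbed ends. Within minutes to an hour or so, HeLa cells lose stress fibres, retract and round up while remaining alive, and they can largely respread after washout. Could that be big enough to produce the whole curve? It easily could, because a retracted cell loses much of its electrode contact. Her values are about 4 μM for B and 0.4 μM for D, right where we expect actin disruption, and D is known to be roughly ten times more potent at it. Substantial killing within 24 h generally takes more. Blocked cytokinesis also leaves fewer, binucleate cells without necessarily killing any.

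We might wonder about 1% DMSO, but it is matched across wells and cannot plausibly create a tenfold difference. The shape effect, by contrast, occurs only in treated wells, so vehicle normalisation leaves it intact, and it will give smooth, reproducible curves.

So we can conclude that D is about ten times more potent at lowering impedance, most likely through loss of spreading and adhesion. We cannot call these cytotoxic IC50s or infer a tenfold difference in killing, and most cells at those concentrations are probably alive. She should check her traces for a rapid early drop, image the cells and test recovery after washout. To compare killing, she needs direct live and dead counts, for example with annexin V and propidium iodide including floating cells, probably extending to higher doses and 48–72 h, or a colony assay after washout.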